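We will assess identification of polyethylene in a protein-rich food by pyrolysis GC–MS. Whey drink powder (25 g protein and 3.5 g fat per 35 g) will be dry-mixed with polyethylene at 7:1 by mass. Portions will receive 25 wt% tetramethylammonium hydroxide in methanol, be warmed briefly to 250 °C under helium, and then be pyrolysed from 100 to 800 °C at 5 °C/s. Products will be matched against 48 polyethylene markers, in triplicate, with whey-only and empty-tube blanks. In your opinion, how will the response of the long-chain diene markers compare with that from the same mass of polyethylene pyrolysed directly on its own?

Polyethylene is a saturated hydrocarbon chain that decomposes by radical scission, mainly at roughly 400 to 500 °C. This produces the familiar series of triplets, with a terminal diene, an alkene and an alkane at each chain length. Tetramethylammonium hydroxide works by a different route, cleaving and methylating esters, amides and other polar groups. It converts milk fat to volatile methyl esters and helps fragment the protein.

Could heating with so strong a base also destroy some polyethylene before the analytical run? That would require either bonds that hydroxide can attack or enough heat to break the carbon backbone. Polyethylene has no ester or amide links, a brief spell at 250 °C is far below its decomposition range, and helium prevents oxidation. The polymer will simply melt and remain in the tube, while the reagent is consumed or decomposes, largely to trimethylamine and methanol.

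The sample is also rich in polymer, at 12.5% by mass, with only about 0.7 mg of fat per milligram of polyethylene. Milk fatty acids are mostly 18 carbons or shorter and are a poor source of longer dienes, and the whey-only blank will show any contribution.

The long-chain diene response should therefore be about the same as that from an equal mass of polyethylene pyrolysed directly, allowing for ordinary variation in mixing and pyrolysis. The series should appear at the same retention times and clearly identify polyethylene.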